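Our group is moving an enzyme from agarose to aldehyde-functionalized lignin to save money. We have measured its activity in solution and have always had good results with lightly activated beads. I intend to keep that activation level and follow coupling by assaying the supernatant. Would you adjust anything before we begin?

Yes, begin with heavy activation, around 1.5 mmol/g of aldehyde, or give the lignin a hydrophilic coat. Unlike agarose, lignin is hydrophobic, and light activation can sharply cut activity, probably through increased contact with the backbone.

Include carrier quenched beforehand with sodium borohydride, since binding there exposes adsorption that needs no aldehydes. Select by activity per gram of washed solid, because the supernatant cannot tell you whether bound enzyme works. This guidance has a slim experimental basis, so test your usual level alongside, with the same protein dose and incubation time.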